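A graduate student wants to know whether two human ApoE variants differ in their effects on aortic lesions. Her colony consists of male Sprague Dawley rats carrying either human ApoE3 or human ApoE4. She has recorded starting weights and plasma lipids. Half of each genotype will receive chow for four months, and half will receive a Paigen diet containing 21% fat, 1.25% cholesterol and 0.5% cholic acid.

Question 1. When would this feeding plan be dangerous?

Answer. It would endanger ApoE knockout or ApoE2 rats, whose impaired lipoprotein clearance probably leads to acute lipid overload. An entire knockout group can be lost suddenly in under two weeks, apparently to pulmonary edema. Those genotypes call for chow or a gentler diet piloted for survival.

Question 2. Does she need to change her plan?

Answer. No. Her animals carry ApoE3 or ApoE4, both of which bind lipoprotein receptors well, and such rats tolerate this feed for months. She can proceed as designed. Because findings are not uniform across labs, she should check tolerance in her colony through ordinary health observations and scheduled lipid measurements.

Question 3. How should she compare the lesions?

Answer. She should stain ten sections spaced about 180 µm apart through the aortic valve. Each rat's score is the mean of 100 × stained plaque area / root area. Comparing each diet group with its own chow group shows how much disease the feed adds in each variant.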